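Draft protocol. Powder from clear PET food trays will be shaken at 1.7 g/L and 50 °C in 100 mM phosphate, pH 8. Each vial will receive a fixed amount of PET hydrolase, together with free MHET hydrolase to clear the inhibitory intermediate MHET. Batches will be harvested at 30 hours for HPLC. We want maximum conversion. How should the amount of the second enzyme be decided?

Comments. Acidification is the usual concern, but complete hydrolysis would release only about 18 mM of acid equivalents, which this buffer can absorb. More important is that the run has a deadline, and one ingredient earns its place only after a product accumulates. If that ingredient also hinders the catalyst from the outset, stopping early collects the cost without the return. Here the MHET hydrolase could give a cleaner chromatogram at 30 hours while leaving more tray undigested.

Under these conditions, conversion at one day can fall with helper dose, even at low doses, and an optimum near one helper per three PET hydrolases may emerge only around 48 hours. Reports are mixed, so check your pair:

1. Set up helper-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1.
2. Sample at 12, 24, 30, 36 and 48 hours.
3. Calculate conversion as 192.2 g/mol times the summed moles of terephthalic acid, MHET and the diester BHET, divided by starting PET mass.
4. Choose the best ratio at 30 hours and confirm it in a fresh series. If zero wins, omit the helper or harvest after a mixture overtakes it.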